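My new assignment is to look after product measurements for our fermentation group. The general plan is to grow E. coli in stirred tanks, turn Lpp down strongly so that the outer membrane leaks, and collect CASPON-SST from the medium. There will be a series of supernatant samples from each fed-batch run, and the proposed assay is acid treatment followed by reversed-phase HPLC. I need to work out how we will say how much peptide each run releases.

What I need is an assay that sees the peptide as the cells release it. Under these conditions the proposed one often detects almost none of it, even when a gel shows clear bands. I could get lovely peaks by spiking in standard and still know nothing about recovery of the real product. Agreement in microtiter cultures would not carry over either.

So my working assay will be SDS-PAGE. I'll spin out the cells, skip both acid and filter, and heat the supernatant in SDS sample buffer. Several dilutions go on a 10–20% Tricine gel with graded amounts of purified peptide. An age-matched knockdown culture without product induction will reveal host proteins, and a strong band at the product's position will mean confirming identity first. I'll stain with Coomassie, read the intact band in the linear range, and divide its micrograms by the microliters of original supernatant to get g/L.

I'll run HPLC in parallel on early, middle and late samples, and report gel values until the two agree.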